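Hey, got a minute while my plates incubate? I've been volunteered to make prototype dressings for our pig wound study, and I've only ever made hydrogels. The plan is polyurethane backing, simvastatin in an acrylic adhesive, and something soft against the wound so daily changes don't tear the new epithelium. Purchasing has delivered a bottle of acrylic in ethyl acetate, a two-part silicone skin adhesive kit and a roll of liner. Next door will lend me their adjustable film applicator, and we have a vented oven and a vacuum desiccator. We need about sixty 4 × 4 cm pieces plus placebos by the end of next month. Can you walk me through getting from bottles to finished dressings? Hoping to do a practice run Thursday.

Sure! Dry the acrylic layer thoroughly, then coat the liquid silicone onto it and cure it there. Separately cured, laminated gel bonds poorly and could stay in the wound. Before Thursday, check your liner. Ordinary siliconised liner suits casting the acrylic but can bond permanently to the gel, so cover that with low-density polyethylene or fluorosilicone.

Dry a weighed sample of acrylic to get its solids content. Dissolve simvastatin in a little ethyl acetate, stir it in and stand it capped until bubble-free. Without a target dose, I'd start at 1% of dry weight, about 0.2 g per 50 g of adhesive at 40% solids.

In a hood, coat onto liner with a 200 to 250 µm gap, aiming for 50 g/m² dry, or 0.8 mg per dressing. Allow 15 minutes in air and 30 at 60 °C, provided the oven is solvent-rated. Roll on the polyurethane and leave it in the vacuum desiccator overnight. Aim for under 1% residual solvent, since more can hinder the silicone's cure.

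Uncover the acrylic and tape the sheet face up on paper. Mix the silicone at the kit ratio, degas, and coat within its pot life, keeping latex gloves away. Aim for 150 to 200 µm, since layers around 100 µm or less may undercure and detach. Try curing at 80 °C for 20 minutes, then cool and add the liner. Cut your squares, punch matching drainage holes and plan on an absorbent pad on top.

Make Thursday's run a placebo, weighing punched discs for uniformity and peeling a piece off pig skin on Friday. Include a small active strip to check that the gel sets and simvastatin survives the heat. If the gel smears or stays behind, check drying, thickness and cure. If it still fails, buy perforated silicone contact layer to go underneath.

For the study, make about 80 per group, roughly six A4 drawdowns each, placebos first. Assay several pieces and check residual solvent and 24-hour release early, as the silicone may slow delivery. Use surfactant in the medium and measure simvastatin's hydroxy acid too.

Store them in foil pouches with desiccant, and agree sterility requirements with your vet now, since irradiation takes time and can alter both drug and gel.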